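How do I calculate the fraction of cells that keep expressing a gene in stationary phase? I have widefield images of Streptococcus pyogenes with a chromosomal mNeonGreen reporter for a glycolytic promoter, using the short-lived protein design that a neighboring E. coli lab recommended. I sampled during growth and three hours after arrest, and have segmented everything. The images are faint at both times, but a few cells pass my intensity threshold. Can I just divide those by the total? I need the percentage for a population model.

That percentage could count active cells as off, because even your growing cells barely register. Check whether the construct has an ssrA tag ending in ASV. In S. pyogenes, that tag makes single-copy mNeonGreen almost invisible, and adjusting a threshold cannot recover the missing signal.

If so, rebuild with the species' own full ssrA tag, changing its last three residues to LDD. People often treat LDD as non-degradable, but here it preserves visibility while removing about half the signal in three hours without synthesis. Untagged protein would give the opposite error, making silent cells look active.

Integrate untagged and promoterless controls at the same site, and verify that growing LDD cells clearly exceed the promoterless ones. At arrest, split the culture and add water or 100 µg/mL spectinomycin, provided your strain is susceptible. Image both hourly. Silent cells will still glow, so estimate your fraction from the excess of untreated cells above the blocked distribution. This may miss weak expression. The control is essential because turnover during natural arrest is not well established.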